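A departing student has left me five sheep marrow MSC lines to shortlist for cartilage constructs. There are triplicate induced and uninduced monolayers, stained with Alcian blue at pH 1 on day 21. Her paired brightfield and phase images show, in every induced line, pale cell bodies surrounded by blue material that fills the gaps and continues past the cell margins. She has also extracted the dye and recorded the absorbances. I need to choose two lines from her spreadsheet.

An extract tells me how much dye a well held, so its meaning depends on what held it. It overrates a line when the colour sits within the cells, because such cultures can be very blue while laying down little matrix. In pictures, that would appear as blue cell shapes separated by clear spaces.

Her images show pale cells in blue surroundings for all five lines. The stain is overwhelmingly extracellular throughout, which makes the absorbances a reasonable measure of deposition. I can use the spreadsheet as planned, with no extra field scoring.

I'll subtract the reagent blank, check that the readings are in the linear range, and calculate mean induced minus mean uninduced absorbance for each line. Plotting the individual wells will show whether the leaders are really separated. I'll take the top two and report a tie if second and third lie within replicate scatter. Those lines will go into constructs, with our usual histology and collagen checks after 28 days.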